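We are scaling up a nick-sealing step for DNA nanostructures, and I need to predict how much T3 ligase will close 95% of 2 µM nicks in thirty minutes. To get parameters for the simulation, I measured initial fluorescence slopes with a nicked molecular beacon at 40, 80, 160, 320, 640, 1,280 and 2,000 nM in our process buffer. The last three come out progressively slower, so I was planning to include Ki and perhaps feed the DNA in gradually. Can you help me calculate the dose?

Both the dose and the need for feeding depend on whether that slowdown is real. A beacon can report sealing late when it is concentrated. In that case, your Ki would describe the readout, while a plain fit through every point would probably underestimate Vmax and Km.

1. Replot the raw traces. Mark each concentration with a delayed rise or a reduced rate, and set a cutoff comfortably lower. Around 300 nM is plausible, but support for that number is narrow and your probe may differ.

2. Test the slowdown separately. Ligate a fluorescently end-labelled substrate without quencher from 40 to 2,000 nM, matching buffer, temperature and enzyme. Stop early and resolve it on a urea gel. Calculate rate as fraction ligated × concentration ÷ time, since the fraction shrinks even with normal saturation. Consider Ki and feeding only if these rates fall.

3. Fill in the low range. Run triplicates at 11, 22, 45, 75, 110, 150, 190 and 225 nM with saturating ATP and about 1 nM ligase, lowering the enzyme if substrate disappears too fast. Include 300, 600 and 1,200 nM to confirm the cutoff, fitting them only if they lack a lag and match the gel.

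4. Calibrate with dilutions of nicked beacon and of beacon annealed to one continuous strand. Subtract the nicked calibration slope from the sealed one, and divide your initial slopes by the result. Do not rely on standards to rescue delayed traces.

5. Fit v = Vmax[S]/(Km + [S]) and calculate kcat = Vmax/[E]. Reaching only twice Km is acceptable, although kcat is then extrapolated. Refit without the highest retained point to check stability, and record what you excluded and why. If Km lies near or beyond the cutoff, obtain the constants from gel time courses.

6. If the gel shows no inhibition, estimate the dose as [E] = [S₀ − S + Km ln(S₀/S)]/(kcat × t), with S₀ = 2,000 nM, S = 100 nM and t = 1,800 s, using kcat per second.

This assumes stable enzyme, no product inhibition and equally accessible nicks, so verify the dose on a small portion of your nanostructures.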